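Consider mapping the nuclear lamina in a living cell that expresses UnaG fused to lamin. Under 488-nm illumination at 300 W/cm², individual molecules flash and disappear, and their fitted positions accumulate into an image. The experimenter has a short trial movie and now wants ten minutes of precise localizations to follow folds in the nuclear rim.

The customary choice, air-equilibrated medium, wastes photons and exposes cells to light damage. Oxygen scavenging slows UnaG's photo-oxidative darkening roughly fivefold, while bilirubin exchange keeps the flashes coming. Shortly before acquisition, combine glucose oxidase at 560 µg/mL, catalase at 400 µg/mL and bilirubin at 0.3–1 µM in phenol-red-free, high-glucose DMEM holding 75 mM HEPES (pH 8) and 2% w/v glucose. Thus protected, cells can outlive a 15-minute exposure by more than three hours. That expectation rests on a single cell line, so confirm viability and intracellular movement in your own.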